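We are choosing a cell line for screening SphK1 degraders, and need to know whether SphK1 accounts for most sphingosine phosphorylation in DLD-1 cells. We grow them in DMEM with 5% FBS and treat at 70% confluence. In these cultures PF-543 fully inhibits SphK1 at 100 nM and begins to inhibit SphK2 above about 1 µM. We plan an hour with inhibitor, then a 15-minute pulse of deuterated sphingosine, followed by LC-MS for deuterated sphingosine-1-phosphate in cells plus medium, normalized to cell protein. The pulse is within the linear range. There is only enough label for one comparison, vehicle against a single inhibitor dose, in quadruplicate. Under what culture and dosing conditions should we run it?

With only one comparison, the inhibitor has to silence SphK1 while sparing SphK2, so that the fall in labelled product can be assigned to one enzyme. Your figures give a window from 100 nM to about 1 µM, and they were obtained in the cultures you care about.

It is tempting to remove serum for the assay, since serum binds lipids and contains some sphingosine-1-phosphate. However, the mass spectrometer distinguishes your deuterated product from that background, and any effect of binding on the inhibitor is already built into your window. Removing serum could raise the free drug concentration and alter SphK1 activity, so you would be describing different cells with a less certain dose. Changing confluence has a similar drawback.

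PF-543 competes with sphingosine, so the pulse could weaken inhibition somewhat. That argues for sitting a little above 100 nM and keeping the drug present during labelling. Going up to 1 µM would risk inhibiting SphK2 and overstating the SphK1 share. Around 300 nM leaves roughly threefold room on each side.

Export of the product should not mislead you, because you collect cells and medium together. Breakdown by lyase and phosphatases should be limited in a pulse that is within the linear range. An hour is also short for much compensatory SphK2 expression or cell loss. Endogenous sphingosine may build up and dilute the label, or spare substrate may pass to SphK2, but I would expect these to blur the exact percentage more than overturn a clear majority.

I would therefore keep the cells in DMEM with 5% FBS at 70% confluence and compare 300 nM PF-543 with matched vehicle for an hour, in quadruplicate. The one precaution is to add the label directly to that medium in a small volume, without a wash or fresh serum. Read a fall of well over half as SphK1 accounting for most of the phosphorylation, and a fall near half as no clear dominance. I am confident these are the right conditions for the question, although they cannot tell us beforehand which way DLD-1 will come out.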